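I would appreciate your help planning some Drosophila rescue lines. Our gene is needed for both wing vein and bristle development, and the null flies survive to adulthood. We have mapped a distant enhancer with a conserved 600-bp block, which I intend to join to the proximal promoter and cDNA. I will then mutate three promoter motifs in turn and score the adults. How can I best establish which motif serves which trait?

Rescue scores arise from the combined action of the enhancer and promoter, with each trait appearing when expression is adequate in the right cells. A closely trimmed enhancer may barely meet that need. Losing one helpful motif can then abolish a trait that a longer enhancer would sustain without it.

Start by making two unmutated constructs, one with your conserved block and one with several kilobases of its native surroundings. Insert them at the same landing site and cross them into the null background. For veins and bristles separately, calculate rescued flies divided by transgenic flies scored. Put your three mutations into whichever construct comes closest to wild type for both traits, since good veins could conceal weak bristle rescue.

If a mutation removes both kinds of rescue, repeat it with more flanking DNA. Any trait that returns does not strictly require the motif.

This precaution rests on limited evidence from the Lotus NIN gene, so let your own comparison set the length. Edit the endogenous motif before calling it essential.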